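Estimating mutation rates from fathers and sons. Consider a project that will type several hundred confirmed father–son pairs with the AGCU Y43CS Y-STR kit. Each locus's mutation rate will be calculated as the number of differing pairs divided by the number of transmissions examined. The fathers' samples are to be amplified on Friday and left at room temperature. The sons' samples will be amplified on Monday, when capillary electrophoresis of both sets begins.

The fathers' products will wait three warm days longer than the sons', so storage is confounded with generation. Taq continues to act after cycling, and in this kit it generates a peak about one base longer than the true allele. At room temperature, that peak replaces susceptible alleles in one to four days. A father may thus show a clean microvariant while his son shows the ordinary allele. Since real mutations are rare, even a few such pairs would greatly inflate a locus's rate. Refrigeration only slows the change.

Every plate should be stabilized directly after cycling, by freezing at −20°C, adding EDTA to about 3 mM final, or adding three volumes of formamide. Any discordance involving untreated stored product must be judged against a fresh amplification before it enters the numerator. A second Taq kit used for confirmation is not necessarily immune, and needs its own comparison of fresh and stored product before its plates wait unfrozen.

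In this project, the fathers' plates should be frozen on Friday and thawed only when the instrument is ready.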